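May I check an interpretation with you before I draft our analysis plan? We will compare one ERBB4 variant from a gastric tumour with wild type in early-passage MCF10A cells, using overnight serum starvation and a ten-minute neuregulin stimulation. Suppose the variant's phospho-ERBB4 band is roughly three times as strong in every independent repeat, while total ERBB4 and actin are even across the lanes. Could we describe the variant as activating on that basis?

Yes, you could. The trouble with this protocol arises when a variant comes out level with wild type. Some activating ERBB4 variants do that in MCF10A cells, so a match has to be left undetermined and blotted again after eight days without EGF in serum-containing medium. In your scenario the variant already stands above wild type, repeatedly and with the same amount of receptor. That is a sufficient positive, and the longer culture is not needed to make the call.

Analyse the blots in the ordinary way. Use exposures within the linear range, divide each phospho-ERBB4 value by its total ERBB4 value, and express the variant relative to wild type on the same membrane. Plot the independent repeats individually. Show the total ERBB4 and actin panels too, so readers can see that expression and loading were comparable.

If the bands come out as you suppose, report the variant as activating, and cite its increased phosphorylation after ten minutes of neuregulin as the evidence.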